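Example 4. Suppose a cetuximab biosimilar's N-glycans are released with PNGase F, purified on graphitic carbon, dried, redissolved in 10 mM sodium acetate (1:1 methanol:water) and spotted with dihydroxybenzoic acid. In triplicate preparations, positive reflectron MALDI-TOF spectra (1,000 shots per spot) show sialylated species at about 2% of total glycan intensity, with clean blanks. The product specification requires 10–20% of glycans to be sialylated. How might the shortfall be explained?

Before blaming the product, I need to ask whether 2% of the ion intensity means 2% of the molecules. To hide a compliant batch, the method would have to under-report sialylated glycans roughly five- to tenfold or slightly more.

I notice that nothing here protects the sialic acid carboxyl group. Underivatised sialic acids are readily lost during MALDI with dihydroxybenzoic acid. Loss in the source produces ions that I would count as ordinary neutral glycans, while decay in flight gives displaced, poorly focused peaks in reflectron mode. This can remove much of the intact signal.

Then I consider ionisation. Neutral glycans form sodium adducts well, whereas acidic ones respond poorly in positive mode. The carboxyl proton also exchanges with sodium, splitting the surviving signal between peaks 22 Da apart, some of which may go uncounted. Together with fragmentation, this could readily account for the whole gap. Clean blanks and agreeing triplicates would not reveal it, since the bias repeats in every spot.

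I also wonder about the carbon cleanup, because sialylated glycans can stay bound if the eluent lacks acid. With the usual acetonitrile and dilute trifluoroacetic acid, though, losing 80–90% is unlikely, so I would simply confirm the recipe.

My likeliest explanation is that the MALDI measurement undercounts sialylated glycans, so the 2% does not show that the batch is out of specification. It doesn't establish compliance either. I would quantify the released glycans by HILIC with fluorescence detection after 2-AB or 2-AA labelling, alongside a reference of known sialylation. If MALDI is required, I would first stabilise the sialic acids by esterification, amidation or permethylation. Only if the value remained below 10% would I investigate manufacturing.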